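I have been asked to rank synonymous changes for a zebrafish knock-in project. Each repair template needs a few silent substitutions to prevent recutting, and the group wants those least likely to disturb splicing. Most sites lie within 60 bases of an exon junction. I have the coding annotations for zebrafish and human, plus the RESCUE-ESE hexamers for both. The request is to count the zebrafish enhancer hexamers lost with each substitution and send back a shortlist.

Before scoring any edit, I must test whether the fish hexamers describe what fish exon ends favour. Most are C-rich and A-poor, unlike many verified enhancers, and they favour amino acids avoided near junctions. My ranking could protect the wrong bases.

I'll compare the base composition of shared and fish-only motifs with coding sequence and verified enhancers. Next I'll trim internal exons to whole codons, halve them, and regress amino acid frequency on distance over codons 2 to 34 at each end, splitting leucine, arginine and serine by codon block. Each group gets a list score, (observed − expected)/SD, from its codon counts in all hexamer frames against random sets drawn at genomic codon frequencies. Scores should rank-correlate negatively with slopes.

If the sign is positive while fish and human slopes agree, I'll rank edits with both the shared and human sets, once they pass that test, and flag fish-only hits separately. Those might still be real enhancers, and the substitutes are unproven in fish, so I'll request RT-PCR on edited embryos.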